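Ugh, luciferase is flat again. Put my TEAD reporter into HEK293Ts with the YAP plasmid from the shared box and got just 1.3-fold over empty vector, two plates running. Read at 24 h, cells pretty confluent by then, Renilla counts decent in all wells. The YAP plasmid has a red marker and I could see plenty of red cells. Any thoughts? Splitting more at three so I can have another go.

My first suspect is confluence, which activates Hippo signaling and keeps wild-type YAP out of the nucleus. At three, seed for 30 to 40% at transfection and no more than about 70% at reading, plus a set at your usual density.

1. If density is the problem, induction should return in the sparse wells. Add YAP-5SA or S127A if you can borrow either, since both resist that inhibition.

2. The shared plasmid may not be what you think. Red cells show delivery, but it could be a TEAD-binding mutant such as S94A, or even a YAP shRNA. Check the map and send it for whole-plasmid sequencing today. If verified YAP works and this doesn't, replace it.

3. The reporter may be faulty or its baseline already high. Check your existing raw counts. Firefly near background suggests a bad reporter, while high counts with empty vector call for less reporter. If Renilla rises with YAP, normalization is hiding induction.

Per 24-well, try 100 ng reporter, 200 ng YAP or empty vector, and 5 to 10 ng Renilla, in triplicate, reading at 24 hours. Active YAP should give severalfold induction. If even that is flat in sparse cells, switch to a verified 8xGTIIC-luciferase prep.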